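An agent tested only against its absence receives credit for everything that follows from its being there. Consider the carrier proteins that pass ubiquitin to ligases. With a truncated form of the ligase HUWE1, even a carrier unable to hold ubiquitin can promote product formation, by an unknown route. Leaving it out falsely suggests that its chemistry is needed.

Similarly, lipid-protein disks that bring a signal to mouse blood progenitors can increase cell numbers with nothing aboard. This too is unexplained, and a buffer control attributes the growth to the signal. Both experiments need a version that is present but lacks the tested feature.

Consider a worked case.

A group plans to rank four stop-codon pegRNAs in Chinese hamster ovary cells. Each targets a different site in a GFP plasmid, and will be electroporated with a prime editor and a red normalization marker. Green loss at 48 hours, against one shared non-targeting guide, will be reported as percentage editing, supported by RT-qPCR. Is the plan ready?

Template writing corresponds to the carrier's chemistry or the disk's cargo, and the nickase at the gene to the protein or particle itself. The shared control lacks both. Efficiencies may therefore be inflated, and the ranking distorted if sites differ in background.

The plan needs additions. In human HEK293T cells, targeting a nickase to a reporter can lower protein without editing it or reducing mRNA. In hamster cells this is a suspicion, which RT-qPCR cannot settle. Pair each of the four pegRNAs with Cas9 H840A nickase lacking reverse transcriptase. Dimming relative to the non-targeting group would reveal the background at that site. Collect DNA at the same time, deep-sequence each target, and rank by exact edits as a fraction of aligned reads.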